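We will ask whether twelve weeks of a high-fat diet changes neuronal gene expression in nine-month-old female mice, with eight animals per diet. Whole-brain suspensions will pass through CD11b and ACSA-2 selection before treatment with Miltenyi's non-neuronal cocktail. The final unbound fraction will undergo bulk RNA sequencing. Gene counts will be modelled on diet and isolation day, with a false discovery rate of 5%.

The depletion and library protocols will be fixed only after marker and yield measurements on one additional, age-matched animal. Accepting the unbound fraction as neuronal would risk attributing differences in cell composition to diet. Although the cocktail can achieve at least 90% purity, performance is inconsistent across laboratories, and endothelium or oligodendrocytes may remain abundant.

RT-qPCR will compare that animal's fraction with its starting suspension. Enrichment will be accepted if Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap all decline markedly against Map2, in which case no beads will be added.

Residual oligodendrocyte signal will trigger anti-O4 depletion upstream of the cocktail. Residual endothelial signal will trigger a split preparation, with 10 µL of CD31 MicroBeads included at the anti-biotin step in one half, since the value of this addition is unsettled. We will adopt it if Ct(Cldn5) − Ct(Map2) increases and recovery remains workable. One extra cycle represents approximately half the relative signal.

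Sequential sorting may leave too few cells for conventional libraries. If any fraction provides under about 100 ng of RNA, all sixteen will be processed by MACE-seq. Otherwise, given good RNA quality, all will receive standard libraries.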